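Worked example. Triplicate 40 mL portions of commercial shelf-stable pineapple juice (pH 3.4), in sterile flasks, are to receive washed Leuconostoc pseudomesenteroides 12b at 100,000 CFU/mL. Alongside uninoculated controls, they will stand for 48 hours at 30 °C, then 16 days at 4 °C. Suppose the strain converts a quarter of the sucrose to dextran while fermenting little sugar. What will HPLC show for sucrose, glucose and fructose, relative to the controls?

I start with dextransucrase, which transfers the glucose half of sucrose onto a growing polymer and releases the fructose. Each gram of sucrose used gives about 0.47 g of dextran and 0.53 g of free fructose. With little fermentation, most of that fructose should remain, with little reduced to mannitol.

Could stray yeasts or bacteria change the sugars instead? They would need to grow substantially to shift grams per litre. That seems unlikely in heat-processed, acidic juice handled in sterile flasks, and survivors from the juice should also show up in the controls.

I also wonder about acid hydrolysis at pH 3.4. Over two days at 30 °C followed by refrigeration, I would roughly estimate a few percent of the sucrose at most. That is well short of a quarter, and the controls undergo it too.

So, given the stated conversion, I expect sucrose at about 75% of the control, glucose essentially unchanged, and fructose higher by about one mole per mole of sucrose lost. If the control contained 60 g/L sucrose, for example, the inoculated juice would show about 45 g/L, with roughly 7.9 g/L extra fructose.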